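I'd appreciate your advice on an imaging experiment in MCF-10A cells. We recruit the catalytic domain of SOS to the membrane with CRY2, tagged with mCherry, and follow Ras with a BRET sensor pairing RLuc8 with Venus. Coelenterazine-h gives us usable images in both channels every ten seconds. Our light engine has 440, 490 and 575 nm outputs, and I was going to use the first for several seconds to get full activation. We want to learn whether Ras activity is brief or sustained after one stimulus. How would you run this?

Use the 490 nm output for just 100 ms. This matters more than any other setting, because several seconds at 440 nm can create the very transient you are looking for. Such light suppresses emission from RLuc8 with coelenterazine-h, pushing the Venus/cyan ratio up, and the effect fades within about two minutes.

Dividing the channels offers no protection when they dim unequally. The measured ratio equals the true ratio × (1 − y)/(1 − c), where y and c are the fractional yellow and cyan losses. A hypothetical 5% loss confined to cyan would resemble a Ras response of about 5%.

Here is how I would proceed.

1. Put a narrow filter on the 490 nm output so that nothing near 440 nm reaches the dish. Set about 55 µW/cm² at the sample. CRY2 absorbs well enough here to start signaling.
2. Select fields and focus with 575 nm light and mCherry, leaving CRY2 inactive until you are ready.
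3. On spare dishes, vary the dose, calculated as irradiance multiplied by pulse length. Adopt the lowest that reproducibly shifts mCherry from cytoplasm to membrane. That is your independent evidence of activation.
4. Deliver this exact pulse to sensor-expressing cells without CRY2, with coelenterazine-h present, and confirm that the ratio is unchanged. Simply omitting the light would miss the problem.
5. Examine the Venus and cyan traces individually. A sharp cyan drop with quick recovery deserves attention, but genuine Ras sensing can also lower cyan, so use step 4 to tell them apart.

Should a later actuator force you back to 440 nm, use as little light as possible and omit frames until the control has recovered. A short, dim pulse might prove harmless. Treat 490 nm as a practical starting point with limited support from HeLa cells, and repeat these checks for any new luciferase, substrate, or photoreceptor.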